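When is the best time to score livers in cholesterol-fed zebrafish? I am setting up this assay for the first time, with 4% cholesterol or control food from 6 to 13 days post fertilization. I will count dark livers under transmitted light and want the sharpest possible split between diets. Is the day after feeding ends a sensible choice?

Wait one more day. Take both groups off food after their last meal on day 13, leave them unfed for 48 hours, and score on day 15. By then the liver is dark in almost every cholesterol-fed larva, and the controls are still clear.

You would see a diet effect on day 14, but expect clear livers in roughly 25 to 33 percent of the cholesterol group. That applies both after a meal and after a 24-hour fast. Since you want the sharpest split, use the full 48 hours.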